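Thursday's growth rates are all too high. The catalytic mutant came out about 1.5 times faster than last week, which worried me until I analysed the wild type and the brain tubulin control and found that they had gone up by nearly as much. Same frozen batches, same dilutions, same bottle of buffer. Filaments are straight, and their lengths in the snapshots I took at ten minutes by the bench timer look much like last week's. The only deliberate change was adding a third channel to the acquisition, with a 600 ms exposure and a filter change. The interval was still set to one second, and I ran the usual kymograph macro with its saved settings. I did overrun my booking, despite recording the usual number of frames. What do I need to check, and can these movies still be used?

Your real frame interval was almost certainly about 1.5 seconds, and the movies should be usable. When exposures and filter changes take longer than the requested interval, most software simply runs as fast as it can. Your macro still assumed one second, inflating every rate by the same factor. That also explains the normal ten-minute lengths and the overrun booking.

1. Read the per-frame timestamps in the original files, since the header may only give the requested interval. In Fiji, display the OME-XML metadata through Bio-Formats and look for DeltaT. For one channel, divide the time from first to last frame by the number of frames minus one. Check one of last week's movies too.

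2. If the spacing is even, rerun the macro with each movie's true interval, or rescale the results. At 1.5 seconds, divide growth rates, shrinkage rates and event frequencies by 1.5, and multiply durations by 1.5. Lengths stay the same.

3. If the spacing is uneven, convert your traced positions to their actual times and refit, because a kymograph assumes equal time per row.

4. If the timestamps are missing, time 100 frames with Thursday's exact settings, including the same camera region and save location. You don't need a sample.

After correction, both controls should match last week's values, and you can judge any remaining difference in the mutant against your usual daily scatter. Use the measured interval for this, since scaling to the controls would remove your independent check. Be cautious comparing very brief pauses or binding events, as slower sampling will miss some.

If the interval really was one second, check the macro's pixel size against the binning and any 1.5× magnification changer, although the unchanged snapshots make that unlikely.

Next time, shorten the third exposure or accept a two-second interval, and check a short test movie first. Having the macro read timestamps will stop this recurring.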